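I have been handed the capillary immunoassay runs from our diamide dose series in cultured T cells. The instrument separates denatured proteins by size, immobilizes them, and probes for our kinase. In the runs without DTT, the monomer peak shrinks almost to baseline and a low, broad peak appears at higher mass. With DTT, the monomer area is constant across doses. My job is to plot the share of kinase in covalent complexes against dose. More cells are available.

I should measure selected doses on a diagonal slab gel before converting any peak areas. The capillary still relies on an antibody, so oxidized monomer could be abundant yet invisible. That would bias both monomer loss and peak ratios. Adding DTT beforehand cannot tell me, because it restores recognition and dismantles complexes together.

I will treat fresh cells, give them 100 mM N-ethylmaleimide for five minutes, lyse, and separate without reductant. Only then will I reduce the excised lanes, beginning with 500 mM DTT for 15 minutes at 65 °C and titrating to maximal recovery. Each strip goes across a second gel with reducing overlay, followed by blotting.

At monomer height, I will call the diagonal spot D and the sum of the off-diagonal spots C. Using unsaturated signals, I can plot C/(C + D) as a semiquantitative share, remembering that big complexes may be underrepresented.

The evidence for masking is qualitative and limited to one protein. A strong D where a directly blotted duplicate lane shows little monomer would support it for our kinase.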